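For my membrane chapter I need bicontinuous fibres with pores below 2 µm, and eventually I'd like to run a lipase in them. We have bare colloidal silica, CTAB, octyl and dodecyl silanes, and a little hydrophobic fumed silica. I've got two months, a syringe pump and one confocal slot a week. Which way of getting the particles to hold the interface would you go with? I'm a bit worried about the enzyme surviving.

I'd use bare silica with CTAB, spin by solvent transfer, and add the lipase afterwards. You can tune wetting in an afternoon, whereas optimising silanisation could swallow your two months.

1. Make a clear precursor of hexanediol diacrylate, water and photoinitiator, with just enough ethanol to mix them. Start with about 10 wt% silica, from a sol adjusted to pH 3.
2. Screen CTAB at roughly 10 to 80 mM. Too little gives coarse pores, while too much clumps the silica.
3. Spin fibres of 100 to 200 µm into 1 mM CTAB at pH 3, then UV cure promptly. Cured samples keep, so you can prescreen by ordinary microscopy and save the best for confocal.
4. Wash thoroughly with salty ethanol, then buffer, since alcohol, acid and CTAB can all harm the enzyme.
5. Adsorb lipase at about 1 mg/mL near pH 7. Candida antarctica lipase B is a forgiving choice. Assay with p-nitrophenyl butyrate against enzyme-free fibres, and check the washings for leaching.

Test the lipase against your final wash liquid early on. If CTAB carryover hurts activity, or you need both channels liquid with no surfactant, switch to silica with about 13 to 17% of its silanols grafted with dodecyl silane. For that route, bring the washed particles to pH 7 to 8 in water before moving them into alcohol, since leftover grafting acid can coarsen the pores. The best pH and grafting may vary with your liquids, so screen them together. I'd skip the fumed silica initially, as its aggregates make fine pores harder to get.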